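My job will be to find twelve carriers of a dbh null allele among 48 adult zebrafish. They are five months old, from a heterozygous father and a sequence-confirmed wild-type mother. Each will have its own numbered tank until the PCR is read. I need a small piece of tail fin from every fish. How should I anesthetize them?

Losing track of which clip belongs to which fish is the usual headache, but individual tanks take care of that. What makes me pause is giving one dose to animals whose genotypes I cannot see. If a sensitive class is hiding among them, a bath that suits the rest can selectively kill it. This line has such a class: adult homozygotes often die after 0.16 mg/ml tricaine, and sometimes after mating. They survive 0.08 mg/ml, so groups that might contain them start there.

However, a homozygote needs a null allele from each parent, and this mother has none to give. I should have about 24 heterozygotes and 24 wild types, with no reported anesthetic problem in either.

I will use the ordinary 0.16 mg/ml, made from 8 ml of buffered 4 mg/ml stock and 192 ml of system water, clip each fish once it ignores a tail pinch, and let it recover in its tank.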